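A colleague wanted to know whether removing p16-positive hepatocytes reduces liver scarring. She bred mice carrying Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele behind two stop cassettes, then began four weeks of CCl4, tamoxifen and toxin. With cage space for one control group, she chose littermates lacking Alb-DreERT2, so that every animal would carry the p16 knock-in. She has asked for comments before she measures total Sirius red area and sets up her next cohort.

Change the control to littermates carrying Alb-DreERT2 and DTR without p16-CreERT2, and give them identical tamoxifen, toxin and CCl4. Dre removes its stop throughout the hepatocyte lineage, leaving most of the liver protected by one cassette. If that cassette allows slight read-through, weeks of toxin can kill ordinary hepatocytes and cause fibrosis. Her present controls escape this damage, so helpful ablation would look weaker, and neutral ablation could look harmful.

She should also score each zone separately. CCl4 mainly injures zone 3, so fibrosis in zones 1 and 2 confined to Alb-DreERT2 DTR carriers would suggest an artifact.

The evidence for this problem is limited, and leak is only a proposed cause. She can check by running the full schedule in the new control genotype without CCl4, with and without toxin, and measuring ALT, cell death and collagen.

Her report should state that the new control leaves the p16 knock-in and Cre activity unmatched. If space opens up, she should keep her original control too and add mice with both drivers but no DTR.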